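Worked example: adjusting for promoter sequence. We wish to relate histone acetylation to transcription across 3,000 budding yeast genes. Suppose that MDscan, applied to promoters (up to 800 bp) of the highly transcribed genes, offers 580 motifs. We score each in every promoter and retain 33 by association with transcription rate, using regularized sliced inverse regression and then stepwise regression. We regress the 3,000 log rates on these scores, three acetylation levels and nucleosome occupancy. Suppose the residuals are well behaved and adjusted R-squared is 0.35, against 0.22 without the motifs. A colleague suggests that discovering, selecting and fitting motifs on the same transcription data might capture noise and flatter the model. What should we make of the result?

Promoter sequence adds real explanatory power, although 0.35 is somewhat optimistic. The colleague's concern can be sized. A useless predictor explains about 1/3,000 of the remaining variance, and the best 33 of 580 would average roughly five times that. Together they would raise adjusted R-squared by roughly 0.04, well short of the observed 0.13. Discovering motifs in the same data adds some optimism, but that search used only the highly transcribed promoters, whereas the fit spans all 3,000 genes. Moreover, the motifs are here only as covariates, so their exact share matters little. We keep them and read the acetylation coefficients as associations adjusted for these motifs and occupancy.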